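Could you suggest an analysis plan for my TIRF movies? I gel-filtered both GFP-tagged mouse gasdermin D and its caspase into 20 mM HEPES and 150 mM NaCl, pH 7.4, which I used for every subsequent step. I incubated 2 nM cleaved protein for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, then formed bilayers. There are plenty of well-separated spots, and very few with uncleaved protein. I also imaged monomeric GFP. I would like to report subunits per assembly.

A quick division of spot brightness by GFP brightness would underestimate your sizes, because some tags never fluoresce. The standard correction handles that.

A deeper problem can arise when nanomolar gasdermin D meets about 1 mM DTT, TCEP or 2-mercaptoethanol. Stable membrane binding can fall, leaving few spots to size. Laboratories differ on this, so check with and without reductant if you ever introduce one. However, both your proteins were exchanged into plain buffered saline and stayed there. You can analyze these movies as usual.

1. Count spots per area in the cleaved and uncleaved samples using the same threshold, and multiply by any dilution made after incubation.
2. Measure each spot's background-subtracted brightness before it bleaches.
3. Obtain the unit brightness from monomeric GFP at identical settings.
4. Fit the histogram with Gaussians centered at whole multiples of that unit.
5. Correct the peak areas with a binomial model using your tag's fluorescent fraction.

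Report the density alongside the corrected distribution. At 2 nM, dimers and trimers should predominate.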